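Dear student,

A protein removed from its usual companions may lose the very contacts that let it work, and we then blame the protein.

Think of an enzyme with its tail deleted. Produced alone, it can bind its activating partner and still do nothing, so the tail seems essential. Produce the two together and activity appears, probably because the partner keeps it from aggregating.

Or take gephyrin, which organises synapses. Its purified trimers won't stay bound to collybistin on a sizing column until brain lipids are added. The lipids probably encourage a gephyrin self-contact on which assembly depends. In each case, the preparation withheld something necessary.

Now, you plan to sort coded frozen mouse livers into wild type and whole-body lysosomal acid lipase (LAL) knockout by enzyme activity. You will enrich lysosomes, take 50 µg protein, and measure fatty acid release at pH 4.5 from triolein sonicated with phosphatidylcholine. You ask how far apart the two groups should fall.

Your droplets offer a sparse imitation of the enzyme's home, and so invite the same underestimate. LAL is in gephyrin's position, awaiting the right lipids, although the mechanism needn't be shared. We know that it requires negatively charged phospholipids for full activity, while liver's other acid lipases don't. Your groups could overlap completely, leaving you to misassign livers.

You needn't remake the enzyme, as with the tailless one. Set phosphatidylcholine alone aside for work on those other lipases, and prepare 300 µM triolein with 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar) and 17 µM bis(monoacylglycero)phosphate. Try known livers first, with and without 20 µM Lalistat 2 to inhibit LAL. Wild types should rise above the knockouts, and only they should fall appreciably with the inhibitor.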